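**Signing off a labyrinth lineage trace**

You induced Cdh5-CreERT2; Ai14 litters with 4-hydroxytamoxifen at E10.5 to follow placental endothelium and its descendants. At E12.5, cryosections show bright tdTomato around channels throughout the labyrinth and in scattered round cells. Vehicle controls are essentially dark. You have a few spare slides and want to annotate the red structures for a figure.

Most people counterstain trophoblast with MCT4, see no overlap, and call every red wall endothelial. However, MCT4 marks only syncytiotrophoblast II, which stays unlabeled. Syncytiotrophoblast I and sinusoidal giant cells do recombine, outlining maternal blood spaces.

Add MCT1 and use confocal imaging. On the maternal side of the MCT4 band, assign red signal to MCT1-positive layer I or large-nucleated giant cells. Confirm fetal vessels with Endomucin on neighboring sections, expecting label in most endothelium and roughly 70% of blood progenitors. Supporting evidence is slim, so inspect several placentas.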